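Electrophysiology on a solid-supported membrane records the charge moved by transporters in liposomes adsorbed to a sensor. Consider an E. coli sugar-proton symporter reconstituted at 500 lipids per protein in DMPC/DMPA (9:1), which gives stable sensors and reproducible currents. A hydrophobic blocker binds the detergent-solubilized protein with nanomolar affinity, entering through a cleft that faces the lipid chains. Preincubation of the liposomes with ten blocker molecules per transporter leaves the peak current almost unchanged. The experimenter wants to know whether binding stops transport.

The unchanged current cannot yet answer this question. The blocker must enter the bilayer to reach its cleft, and lipids that support transport may admit it poorly. In short, saturated lipids, a modest excess of such a compound should provisionally be expected to do little. The effective dose can be roughly 30 times that in a native-like membrane, meaning hundreds of molecules per protein instead of about ten. Lipid and dose must therefore be chosen together.

First, and most importantly, prepare a parallel batch in POPE/POPG (4:1), which approximates the E. coli inner membrane, keeping 500 lipids per protein.

Second, titrate aliquots of both batches from equimolar blocker to at least a 300-fold excess. A series ending at 100-fold may miss the response. Preincubate each for one hour at room temperature, and normalize its current to a solvent control in the same lipids.

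Third, calculate the blocker's maximum membrane mole fraction, R/(R + L), where R and L are moles of blocker and lipid per mole of protein. Here it is 2% at tenfold and 38% at 300-fold. Current lost at the higher loading could reflect aggregation or a damaged bilayer, so changing lipids is preferable to adding compound.

Fourth, if potency differs, examine protein-free vesicles in heavy water with one blocker per five lipids. Record proton magic-angle-spinning NOESY spectra at mixing times of 50 to 400 ms. Weaker cross peaks between blocker and acyl chains support poorer penetration, although mobility also affects them.

Finally, adopt the mixture that responds at a low dose, confirm that uninhibited transport is preserved, and record fresh reference currents. Any structural follow-up needs a fingerprint check and its own blocker-free spectrum.

The evidence for the size of this shift is narrow, and poor penetration is an unproven explanation. The paired titration establishes what holds for this symporter.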